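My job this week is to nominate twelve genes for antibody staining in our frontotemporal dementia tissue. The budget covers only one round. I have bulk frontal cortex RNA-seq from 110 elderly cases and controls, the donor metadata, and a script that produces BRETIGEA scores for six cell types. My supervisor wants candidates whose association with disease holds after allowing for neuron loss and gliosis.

My shortlist depends on the covariates, so those come first. I'll plan on five types and leave out oligodendrocyte progenitors (OPCs). Their markers typically correlate near 0.1 in aged cortex, versus 0.4–0.8 for the rest, yet the script scores them regardless.

To confirm, I'll compute median pairwise correlations among each type's top 100 markers. I'll also correlate estimates across 100 random draws of 50 from the top 500 (25 from 250 for OPCs). Types that are both incoherent and unstable come out before I rank any genes.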